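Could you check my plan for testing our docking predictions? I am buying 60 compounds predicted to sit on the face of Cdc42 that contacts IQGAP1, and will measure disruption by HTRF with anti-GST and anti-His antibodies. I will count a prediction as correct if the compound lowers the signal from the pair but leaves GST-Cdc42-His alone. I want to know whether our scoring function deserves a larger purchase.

Your rule could mark good predictions as failures. Some compounds that disrupt native Cdc42–IQGAP1 also lower the dual-tagged Cdc42 signal with no partner present, yet spare the tags alone.

The most important change is to add His-GST. Titrate each hit against it and GST-Cdc42-His, both at 100 nM, with identical antibodies and buffer. Reject compounds that lower His-GST at similar doses. Keep the others, including any that affect neither control.

For those lowering only GST-Cdc42-His, I suggest thermophoresis with GST-free Cdc42 and an unrelated protein sharing its tag and label. Mix 100 nM labelled protein 1:1 with compound to give 244 nM to 500 µM compound, staying within solubility. Advance hits when only Cdc42 responds with dose, and demote them when both proteins respond alike. Binding can take about ten times the HTRF dose, so let native co-immunoprecipitation settle flat curves that end early.

The control pattern alone establishes neither specific binding nor your docked pose. Order His-GST now, and hold the larger purchase until the retained hits have been followed up.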